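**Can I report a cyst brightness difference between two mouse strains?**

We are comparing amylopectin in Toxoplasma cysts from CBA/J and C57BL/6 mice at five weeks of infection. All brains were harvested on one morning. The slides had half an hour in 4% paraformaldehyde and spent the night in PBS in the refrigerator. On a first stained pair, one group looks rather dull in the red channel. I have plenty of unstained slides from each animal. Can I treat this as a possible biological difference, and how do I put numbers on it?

Yes, carry on with a standard comparison. I would worry about dull cysts if they had been fixed and kept in methanol at −20 °C, because that treatment suppresses periodic acid–Schiff fluorescence and makes reserves look smaller at set thresholds. Both of your groups had paraformaldehyde followed by cold buffer, which supports a strong signal, and their slides are the same age. Your preparation needs no change.

Run the remaining slides together as follows.

1. Reserve two for a specificity check. Incubate one overnight at room temperature with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer, and give the other only buffer. Once stained, the digested slide should have little signal left.
2. Give all slides three tap-water washes, followed by exactly 5 minutes in 0.5% periodic acid.
3. Stain in the dark for exactly 10 minutes with Schiff reagent diluted 1:10 in tap water. If you have not yet checked dynamic range, try 1:4, 1:10 and 1:20 on spares beforehand.
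4. Wash ten times with tap water, and mark the walls with fluorescein-conjugated Dolichos lectin.
5. Find a red-channel exposure at which your brightest cysts remain unsaturated, and use it for everything.
6. Capture the central optical section of roughly 30 random cysts per strain, spread across the animals. Include faint cysts as they come up.
7. Classify pixels as background, low, intermediate or high. On 8-bit images, begin with boundaries at 10, 25 and 50, tune them against your histograms, and then lock them.
8. For each cyst, calculate the fraction in each class as pixels in that class divided by all pixels in the cyst. Summarize by mouse before comparing strains.

One pair of slides cannot settle the question, but if the gap holds across animals and the digestion control works, report it as a difference in relative amylopectin. Save separate slides for any antibodies or nuclear counts, since this stain damages epitopes and distorts DNA labeling.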